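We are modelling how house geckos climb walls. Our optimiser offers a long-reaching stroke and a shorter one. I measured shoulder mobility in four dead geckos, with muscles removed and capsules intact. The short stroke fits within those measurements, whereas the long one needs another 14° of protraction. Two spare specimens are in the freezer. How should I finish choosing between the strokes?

Keep both until you can compare them with climbing geckos, ideally using biplanar X-ray video of complete strides. Fitting within four dissected shoulders does not make the short stroke correct, and living joints can travel beyond cadaver limits. In salamander hips the gap can be about 20°, with differences between carcasses about double that. Evidence is sparse, so establish your own scale for geckos.

Write down each shoulder's endpoints and the other two angles there. Withhold each animal in turn and measure how far it reaches past the rest. Use the same measure for the long stroke: the angle to the closest recorded orientation, arccos((trace(AᵀB) − 1)/2), for rotation matrices A and B.

That comparison will miss overly gentle handling shared by all four. Inspect the torque records and explore protraction densely in your spares at higher loads, dropping trials that loosen or tear tissue.

Present optimisations with measured and expanded bounds. Without live data, eliminate the long stroke only for bone overlap, dislocation or an excess far beyond plausible individual differences.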